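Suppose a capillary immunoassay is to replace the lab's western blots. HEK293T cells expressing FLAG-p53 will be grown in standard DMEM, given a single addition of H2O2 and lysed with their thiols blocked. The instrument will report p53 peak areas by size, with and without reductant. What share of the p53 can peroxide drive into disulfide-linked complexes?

Work backwards from the peak. A high-mass peak that vanishes on reduction represents disulfides present when the thiols were blocked. That amount equals what was already there, plus what formed, minus what the cells removed. It is therefore fixed in the dish, whichever instrument reads it.

In these cells, the amount depends on glucose. At the standard 4.5 g/L, an H2O2 bolus leaves no clear p53 complexes, whereas after low-glucose culture it gives about as much as diamide. Glucose might speed removal by supplying NADPH, or its scarcity might promote formation. Either way, a flat trace from standard DMEM cannot tell you what peroxide is able to do.

It follows that you should culture the cells at 1 g/L before treatment. Try overnight and several days, since the time required is unsettled. Collect untreated, H2O2 and diamide samples at about 15 minutes. For each, divide the high-mass area lost on reduction by the total p53 area in the non-reduced run. Subtract the untreated low-glucose fraction from the peroxide fraction, and report the difference with the glucose concentration.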